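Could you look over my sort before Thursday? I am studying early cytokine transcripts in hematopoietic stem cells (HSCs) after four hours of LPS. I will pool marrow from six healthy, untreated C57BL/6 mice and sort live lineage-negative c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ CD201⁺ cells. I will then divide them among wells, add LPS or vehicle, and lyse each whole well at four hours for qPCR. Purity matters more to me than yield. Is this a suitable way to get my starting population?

Sort with the gate you propose, including CD201. In resting marrow it enriches for HSCs that engraft well, which suits your preference for purity.

Requiring CD201 causes trouble when inflammation comes before staining. Four hours after a mouse receives LPS, its HSCs have markedly lowered the marker, so a positive gate discards responding cells and mimics depletion. Your donors are untreated, and the cells meet LPS only after selection. Because you lyse whole wells, a later change in CD201 cannot exclude any cell from the measurement.

Keep the marrow cold, exclude doublets, and place the CD201 threshold using a fluorescence-minus-one tube. Rerun a small aliquot to confirm purity if the yield allows. Distribute equal numbers from the same pool into LPS and vehicle wells, and harvest them together.

Repeat the experiment with independent marrow pools, since wells from one pool are technical replicates. When you write it up, describe the starting cells as CD201⁺ HSCs so that readers know which population responded.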